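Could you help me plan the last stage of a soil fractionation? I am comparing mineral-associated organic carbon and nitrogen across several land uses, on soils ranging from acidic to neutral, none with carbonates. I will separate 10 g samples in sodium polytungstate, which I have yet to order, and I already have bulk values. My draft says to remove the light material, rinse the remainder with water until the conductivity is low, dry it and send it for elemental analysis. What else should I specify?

The most important change is to delete the rinsing of the heavy material. Concentrated salt holds the sodium-laden particles together, and removing it appears to disperse them and dissolve organic matter. Allow for losing roughly a tenth of the soil's carbon in three washes. Acidic soils may lose less, which would skew your comparison, although that pattern rests on little evidence. Washed spares would let you check.

Follow this plan instead.

1. Order the low-nitrogen grade and have the powder assayed for C and N. Standard material can push nitrogen recovery well beyond 100%.
2. Suck off as much liquid as possible after the final separation.
3. Dry the pellet and any water used to move it at about 50 °C, to constant weight.
4. Record that weight with the salt in it, grind the lot, and warn your analyst about the residue.
5. Compute g C per kg soil as measured g C/kg × salty pellet mass / dry soil mass, and repeat for N. The dilution cancels.
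6. Add the light pools and compare the total with your bulk values.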